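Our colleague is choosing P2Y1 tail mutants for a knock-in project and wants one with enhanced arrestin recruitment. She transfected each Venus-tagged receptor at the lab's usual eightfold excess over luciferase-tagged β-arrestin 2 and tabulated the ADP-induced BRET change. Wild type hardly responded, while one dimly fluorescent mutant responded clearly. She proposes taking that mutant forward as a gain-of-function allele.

The mutant may simply express less. Abundant P2Y1 binds arrestin through constitutive activity, leaving little for ADP to recruit, so poor expression can mimic improved function. Before committing, titrate each receptor plasmid down a thousandfold with arrestin fixed and empty vector as filler. Test vehicle, 10 µM ADP and the inverse agonist MRS2500 at 10 µM throughout. An elevated baseline that only MRS2500 moves signals excess receptor. Find where wild type gives its largest reproducible ADP increase, then compare mutants there at matched receptor expression.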